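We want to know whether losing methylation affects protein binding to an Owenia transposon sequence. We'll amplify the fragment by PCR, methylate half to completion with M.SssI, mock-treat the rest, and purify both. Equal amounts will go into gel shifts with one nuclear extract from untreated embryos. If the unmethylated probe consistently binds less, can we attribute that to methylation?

Such a comparison holds only if the low-methylation sample really is low and is otherwise unharmed. Both assumptions can fail when an inhibitor is carried into a new organism. In living Owenia embryos, 5-azacytidine disrupts development without detectably demethylating, and zebularine removes very little, so one has to screen compounds and measure the loss.

That trouble requires a drug acting on living cells, and your design has none. PCR with ordinary nucleotides makes unmethylated DNA, and both probes meet the same extract, so differences in embryo health can't separate them. Run the gel shifts as planned. Weaker binding would support the conclusion that something in the extract prefers the methylated fragment in vitro.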